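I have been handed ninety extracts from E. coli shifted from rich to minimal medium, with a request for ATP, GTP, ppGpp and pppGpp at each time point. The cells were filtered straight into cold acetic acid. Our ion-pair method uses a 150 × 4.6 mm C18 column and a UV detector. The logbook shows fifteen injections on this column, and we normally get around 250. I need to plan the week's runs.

I should build an EDTA wash into the queue, initially every 20–25 injections. Otherwise ppGpp could divide into a sharp peak and a low hump by injection 30–50, and counting only the sharp part would understate most of my series. Divalent metals binding the phosphates are the suspected cause, though that is inferred from EDTA curing the problem. Solvents would barely shift them.

Once I have checked that the packing tolerates pH 8, I will pump 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly another 30 mL of 5% acetonitrile so that no EDTA precipitates later. Then come the organic wash and reloading with ion-pair reagent until retention settles.

A tidy GTP peak will tell me nothing about this, so I will log a ppGpp standard's area, width and symmetry after the first wash and every tenth injection.

Cleaning may still leave pppGpp and pre-shift ppGpp invisible. Today I will spike an extract at realistic levels. If I cannot measure those additions, both compounds go onto a separate strong anion-exchange run.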